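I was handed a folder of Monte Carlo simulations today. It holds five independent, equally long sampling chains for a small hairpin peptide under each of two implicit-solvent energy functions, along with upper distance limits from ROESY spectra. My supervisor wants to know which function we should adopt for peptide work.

My chains may occupy different conformations, while the spectrum averages over all of them, so scoring chains individually would exaggerate the misfit. I'll merge each function's chains, calculate R = ⟨r^−6⟩^(−1/6), and average max(0, R − limit) over every restraint. Lacking a physical timescale, I'll also try exponent 3. If the worst violations share a residue, I'll check its assignment and treat both functions alike.

That only settles this peptide. Other peptides or observables could reverse the order, so a general choice needs many peptides, several metrics and a mixed-effects model with function fixed and peptide random.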